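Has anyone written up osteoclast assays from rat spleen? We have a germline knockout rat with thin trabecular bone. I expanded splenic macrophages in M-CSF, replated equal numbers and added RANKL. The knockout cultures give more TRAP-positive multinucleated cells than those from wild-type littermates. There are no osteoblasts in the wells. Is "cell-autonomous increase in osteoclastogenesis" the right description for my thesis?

**Best answer:** Write "splenic cells from knockout rats have greater osteoclast-forming capacity", and state that the cause could lie in the cells or their former surroundings. Spleen precursors also experience a mutant animal's hormones and cytokines. Priming or a changed precursor mixture could survive replating and generate your whole difference.

To test autonomy, remove the gene after harvest. Without a floxed rat, you can split wild-type splenic macrophages between Cas9 with targeting guides and Cas9 with a guide against a neutral locus. Use two independent targeting guides separately, and confirm protein loss and comparable viability. Replate equally, then add RANKL at your usual and a submaximal dose, leaving some wells in M-CSF only. Score osteoclast number, secreted TRAP and hydroxyapatite resorption.

Calculate edited minus control for each rat, and compare the mean and confidence interval with your germline difference. Reproducing it supports autonomy. Excluding it despite efficient editing favours other cells, though developmental roles or absent signals could be missed. The evidence for carry-over comes from limited mouse work, so this comparison is how you find out for rats.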